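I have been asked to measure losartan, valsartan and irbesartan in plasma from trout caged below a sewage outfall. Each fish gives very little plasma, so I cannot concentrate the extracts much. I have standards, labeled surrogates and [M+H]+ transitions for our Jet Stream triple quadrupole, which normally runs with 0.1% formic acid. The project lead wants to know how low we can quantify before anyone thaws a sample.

I should settle the additive before quoting a limit. Formic acid seems natural for protonated ions, but on this source most sartans can respond about ten times more strongly with 1 mM ammonium fluoride. Our usual bottle could cost me 90% of the attainable signal, so I will start with fluoride.

I will check both polarities and inject replicate 2 µL portions of a 5 ng/mL standard with each additive. That should stay linear after a tenfold rise. I need a thorough flush between eluents and wide acquisition windows, since retention moves with pH. Each drug's gain is its mean fluoride area divided by its mean formic acid area.

The tenfold estimate rests on thin evidence, and one of my three may fall short. Nor will I promise it for perfluorinated acids in these fish, whose negative ions should shift by only tens of percent.

I will quote the concentration where the weaker transition reaches a signal-to-noise ratio of 10, after checking suppression in spiked plasma extracts. The surrogates stay in.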